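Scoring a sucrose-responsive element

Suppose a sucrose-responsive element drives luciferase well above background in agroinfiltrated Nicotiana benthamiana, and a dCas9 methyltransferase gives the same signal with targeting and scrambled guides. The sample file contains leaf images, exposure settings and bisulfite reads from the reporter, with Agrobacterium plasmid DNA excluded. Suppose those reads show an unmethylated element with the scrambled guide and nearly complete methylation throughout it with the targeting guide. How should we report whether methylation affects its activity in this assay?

1. Read the light measurements together with the methylation levels already on file. They show that the comparison is between an unmethylated element and an almost fully methylated one in plant cells. This is the comparison the question requires, so the ordinary interpretation applies.

2. Accept the unchanged signal as informative. A flat methyltransferase result is misleading in some leaf assays, where the same reporter dims markedly under targeted demethylation. The possible explanations are that the leaf has already methylated the element enough to saturate its activity, or that methylation is partial and the fusion fails to add more. The unmethylated control here excludes the first, and the nearly complete gain excludes the second. A demethylase would have nothing to remove from the control element.

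3. Quantify the existing images as usual. Draw equal-sized regions inside the infiltrated patches, subtract background, and express each value per unit of exposure time. This puts all patches on a common scale.

4. Divide the targeting-guide value by the scrambled-guide value, pairing patches from the same leaf where the layout allows. Leaves differ in how strongly they express infiltrated DNA, and pairing removes much of that variation.

5. Average the log ratios within each plant, then calculate the mean and confidence interval across plants. Plants are the independent replicates, and the interval tells the reader how closely the treatments agree. Convert the values back to fold changes for the figure.

6. Plot the fold change beside the methylation levels so that the manipulation and its outcome appear together. Record that methylating the element produces no detectable change in its activity under these assay conditions, and mark the test complete.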